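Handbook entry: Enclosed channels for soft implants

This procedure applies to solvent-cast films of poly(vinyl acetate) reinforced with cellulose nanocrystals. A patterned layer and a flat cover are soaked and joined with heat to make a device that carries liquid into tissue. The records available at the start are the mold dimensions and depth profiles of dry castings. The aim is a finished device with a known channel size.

1. Design channels about 50 µm wide, because 100 µm spans can close after implantation even when pressed. This limit is provisional, so test your design wet.
2. Before demolding, press both dried layers on their molds at 90 °C for one hour. This step matters most, since unpressed channels retain just 25–50% of their depth after sealing.
3. Cool, demold, soak overnight and bond at 50 °C for 15 minutes to seal the layers.
4. Measure bonded cross-sections, because dry profiles cannot show what survived.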